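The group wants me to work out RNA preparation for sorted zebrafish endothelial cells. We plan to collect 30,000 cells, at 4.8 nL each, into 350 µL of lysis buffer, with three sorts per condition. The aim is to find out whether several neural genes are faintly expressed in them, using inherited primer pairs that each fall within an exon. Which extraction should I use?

Diluting the buffer is the first worry, but the sort adds only 144 µL, well under the 350 µL limit.

The harder problem is that a faint positive will count as a discovery, while every sample starts out containing something else that gives the same positive. Even slightly imperfect removal can then turn absence into presence. Each endothelial cell carries those neural genes in its DNA, so I could report transcription that isn't there.

I shouldn't assume that an enzyme is the safer option. In low-input embryo preparations, the RNeasy Plus Micro gDNA Eliminator column leaves mere traces. RNAqueous Micro leaves more after its DNase, and some remains after two digests. No cause is established, and sorted cells need their own check.

So I'll pilot RNeasy at 30,000 cells, making roughly five extractions with the column and five without, and giving half of each eluate a heat-labile double-strand-specific DNase. I'll run 2 ng without reverse transcription against an ordinary gene and a multicopy repeat, including no-template wells. A blank gene assay can miss DNA that the repeat finds. A weak repeat signal by itself makes digestion optional, but if the gene amplifies, I'll digest routinely and retest.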